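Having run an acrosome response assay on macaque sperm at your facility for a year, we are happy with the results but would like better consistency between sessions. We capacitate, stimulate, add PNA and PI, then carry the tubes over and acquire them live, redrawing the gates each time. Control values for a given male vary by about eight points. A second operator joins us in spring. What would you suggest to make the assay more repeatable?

I would start by fixing the gates and timing.

1. Reanalyse ten old sessions with one template. If the spread shrinks, gating is contributing.
2. Keep that template, setting detectors to the same bead targets each session.
3. Stagger stimulation so every tube has the same interval to acquisition. Carry tubes capped at 37°C and stain at the cytometer for ten minutes.
4. Standardise collection interval, sperm concentration and reagent lots.
5. Run duplicate vehicle and stimulated tubes, reporting their difference among live sperm.
6. Before spring, write the protocol down, then have both operators process several split samples.

Some of those eight points will be real variation between ejaculates. Staining a frozen aliquot of one reference ejaculate each session will help separate that from technical drift.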